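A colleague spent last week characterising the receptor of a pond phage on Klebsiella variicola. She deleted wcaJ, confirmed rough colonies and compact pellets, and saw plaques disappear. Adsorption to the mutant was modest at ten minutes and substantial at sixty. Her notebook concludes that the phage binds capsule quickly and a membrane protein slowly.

Run a polysaccharide gel and test a second capsule mutant before accepting the protein. Slow uptake also fits a remnant of large capsular polymer, which colony texture and pelleting cannot reveal. Extract equal cell numbers of the parent and both mutants, stain the gel with alcian blue, and inspect the region above roughly 250 kDa. Then repeat both adsorption times. If an equally rough mutant lacks that large material and hardly binds, the remnant becomes the leading explanation. Other groups' experience varies, so she should settle this in her own isolate.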